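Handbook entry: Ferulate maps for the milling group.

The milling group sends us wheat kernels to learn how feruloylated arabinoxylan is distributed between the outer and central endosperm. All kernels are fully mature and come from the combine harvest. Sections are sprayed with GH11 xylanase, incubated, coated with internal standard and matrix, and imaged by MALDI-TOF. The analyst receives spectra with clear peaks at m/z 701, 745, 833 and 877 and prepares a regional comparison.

1. Note the grain's age. In young wheat, abundant acetylated fragments at 743 and 875 place M+2 isotopes over the ferulate peaks, so the digest needs acetylxylan esterase. These kernels are mature, and xylanase alone is sufficient.
2. Map 745 and 877 from the existing data, since here they represent feruloylated oligomers.
3. Divide their sum by the nonferuloylated signal at 701 and 833 to allow for local differences in yield.
4. Report the regional ratios as relative indices, because the two classes ionize differently.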